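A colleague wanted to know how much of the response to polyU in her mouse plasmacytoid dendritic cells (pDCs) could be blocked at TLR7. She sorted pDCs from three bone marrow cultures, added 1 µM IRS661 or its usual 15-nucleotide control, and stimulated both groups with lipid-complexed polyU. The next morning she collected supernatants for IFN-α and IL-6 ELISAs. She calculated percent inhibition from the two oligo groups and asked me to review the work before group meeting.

My review was that the experiment needs repeating with a different control. Although called inactive, the 15-mer can induce IL-6 and IFN-α in mouse pDCs by itself at 1 µM. It can also raise polyU-driven IL-6, which would enlarge her denominator and exaggerate inhibition. Meanwhile, polyU-driven IFN-α may hardly move, giving no warning.

I recommended a fully phosphorothioated 20-mer scramble of IRS661, with the same base composition, no 5′ inhibitory motif, and no new CpG dinucleotides or guanine runs. She should use both oligos at 1 µM and test vehicle, scramble and IRS661 in medium, in transfection reagent alone, and with complexed polyU. Both cytokines must be measured throughout.

The scramble passes only if it stays at baseline without polyU and neither raises nor lowers the polyU response across independent cultures. She can then subtract the unstimulated vehicle baseline from each response and calculate 1 − (IRS661 / vehicle). Using the scramble as the denominator should give the same answer.

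Evidence for this stimulation comes from one laboratory, so I suggested including her old control to check it directly.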